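Dear student,

Drawing a smooth energy curve through noisy simulation results is a job often given to a Gaussian process. If you tell it that sampling error is the only noise, it must treat every other discrepancy as real, and it can produce a curve full of false detail.

Something related threatens binding measurements on the protein KRas. Part of the protein probably wakes slowly from a non-binding state. A model without that step should attribute the delay to a competing molecule, exaggerating how fast it binds. Each fit, denied the proper explanation, uses one that it is allowed.

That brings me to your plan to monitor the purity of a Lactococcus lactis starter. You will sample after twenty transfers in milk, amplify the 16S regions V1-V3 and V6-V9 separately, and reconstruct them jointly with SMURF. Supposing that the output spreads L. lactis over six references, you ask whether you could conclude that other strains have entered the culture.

Your model is denied an explanation too, since it cannot say that one organism amplifies better in one region. It can, however, add references predicted to amplify only there. These would be your false detail, receiving undeserved credit as the competitor does. Sequencing errors and divergent gene copies can also spread one organism over several references, so you might discard a pure starter.

Six candidates would not establish several strains. Joint reconstruction fits counts, and can be more ambiguous than a single region. Run each region alone as well, keeping all settings. Collect every L. lactis group, divide its frequency equally among members, normalize to p, and compare exp(−Σ p ln p) across the runs. If the joint value exceeds the better single one, look for unequal regional read counts and added references that amplify in only one region. Then check the candidates against full-length Sanger sequences from isolates.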